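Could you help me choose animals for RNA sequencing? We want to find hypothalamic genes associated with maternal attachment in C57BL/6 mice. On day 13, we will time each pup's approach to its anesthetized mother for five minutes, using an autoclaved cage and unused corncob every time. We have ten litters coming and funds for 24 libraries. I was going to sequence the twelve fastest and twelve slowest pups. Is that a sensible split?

Most pups of this age may freeze on completely clean bedding, even within smelling distance of their mother. Your slowest twelve could be an arbitrary pick from many tied at the cutoff, and your gene list could reflect fear. Fix the test before collecting any tissue.

For each pup, stir 30 cc of soiled bedding from its own home cage into 100 cc of clean corncob, and scatter it evenly across the floor. Collect from the same cage location, at the same interval after changing, for all litters. After each trial, discard it, wash and dry the cage, and put down another portion. Keep the mother and waiting pups warm.

These amounts are workable but have not been optimized, so check that most untreated pups from several litters reach her. If they sit motionless, rework the bedding before adding minutes.

Then select pups using latency and time beside the mother, with immobility scored separately. A pup that never arrives has a censored latency and is not necessarily unattached. Choose contrasting pups within litters, and include litter in the expression model.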